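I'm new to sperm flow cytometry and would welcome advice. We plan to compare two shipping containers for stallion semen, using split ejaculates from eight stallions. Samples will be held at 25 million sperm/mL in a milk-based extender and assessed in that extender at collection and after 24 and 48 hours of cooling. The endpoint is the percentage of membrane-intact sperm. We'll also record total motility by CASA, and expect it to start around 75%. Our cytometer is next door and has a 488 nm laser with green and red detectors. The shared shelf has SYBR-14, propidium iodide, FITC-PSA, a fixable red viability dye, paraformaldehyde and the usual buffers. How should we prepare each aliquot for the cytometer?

You need to distinguish intact from damaged plasma membranes, and you have a 488 nm cytometer next door. That points toward staining unfixed sperm with SYBR-14 and propidium iodide. The first makes sperm nuclei green, while the second enters damaged cells and turns them red. FITC-PSA reports on the acrosome, which is a different question.

If that familiar method gave you a misleading percentage, the likeliest culprit would be the milk. Fat droplets and protein particles can overlap sperm in light scatter, and because they do not turn red, they could be counted as intact cells. However, this pair of dyes identifies sperm by their DNA. Milk particles should remain much dimmer in both colours, so you can exclude them.

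Would washing be safer anyway? Centrifugation can damage or selectively lose sperm, changing the very percentage you want, and dilution already reduces the background. The fixable dye and paraformaldehyde would help if samples had to wait, but yours do not. Differences between stallions should not mislead you either, because each ejaculate supplies both containers.

I would therefore mix each sample gently and dilute 40 microlitres into 460 microlitres of isotonic HEPES-buffered saline, giving two million sperm per millilitre. Add SYBR-14 to about 100 nanomolar and incubate for ten minutes at 37 °C in the dark. Add propidium iodide to about 12 micromolar, wait five minutes, and run it promptly, unwashed and unfixed, with the same timing throughout. Collect 10,000 stained sperm and report the green-only cells as a percentage of all green, red and double-stained sperm.

On the first day, run stained extender alone to see where the debris falls, and use single-stained controls, with freeze-killed sperm for the red one, to set compensation and gates. I would expect fresh samples to read near or somewhat above your 75% motility, since an intact sperm need not be swimming. I am confident that this standard preparation suits your comparison.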